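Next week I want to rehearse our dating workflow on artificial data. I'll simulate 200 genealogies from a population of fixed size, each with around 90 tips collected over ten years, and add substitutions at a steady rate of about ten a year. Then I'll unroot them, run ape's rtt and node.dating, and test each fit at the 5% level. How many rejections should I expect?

These data arise as substitutions accumulate randomly along branches descending from one ancestor, and unrooting erases that ancestor's position. My rtt step must recover it and will sometimes misplace it. So I should expect roughly 20-40% rejections, perhaps 40 to 80 trees, despite a correct clock. Supplying the true rate won't remove the excess, but supplying the true root will. BactDating, treedater or LSD should fail about 5% of the time or less while finding their own roots. I'll switch to treedater for unrooted trees and run both posterior predictive and residual checks.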